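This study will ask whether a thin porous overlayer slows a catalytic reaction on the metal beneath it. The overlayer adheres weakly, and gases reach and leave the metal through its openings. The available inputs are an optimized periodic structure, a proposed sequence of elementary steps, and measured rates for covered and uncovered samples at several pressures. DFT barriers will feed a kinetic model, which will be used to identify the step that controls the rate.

**Rationale.** Any single rule for film motion would build an untested assumption into the answer. In PBE-D2 calculations of water formation under crystalline bilayer silica on Ru(0001), using a (2 × 2) cell, lateral pinning adds roughly 0.7 eV to one barrier while accelerating transport through the film. We regard comparable shifts as a possibility here and will test for them.

**Barriers.** The uncovered metal and equilibrium reference structures will be relaxed normally. Paired nudged elastic band calculations will cover the probable rate-controlling steps, the bulkiest transition state and movement through the overlayer. One member of each pair will have a fully relaxed film. The other will hold each film atom at its x and y from the optimized unreacted surface, with z unconstrained. The pair will not be presented as bounds on the true barrier.

**Transport.** Entry and escape paths will cross every film layer. The energy maximum along the entry path will define the transition state for reactant adsorption and desorption. Successive product escape barriers will be reduced to one effective rate constant.

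**Kinetics.** Each treatment will have its own solution of the model, since the size of a barrier shift does not tell us its effect on the measured rate. Product coverage will be estimated as a check on trapping. We will then rescale each step, forward and reverse together, to find which ones influence agreement with experiment. Any fitted multiplier will be reported as specific to this system.

**Follow-up.** Differing predictions will trigger a calculation with only the film's lateral center of mass fixed. Persistence of the shift will point to film position and prompt sampling of further positions. Its disappearance will point to stiffness introduced by pinning.

**Decision.** If the predicted rate barely changes, we will continue with one treatment and tabulate the barrier spread. If the inferred slowdown or controlling step changes, we will accept roughly twice the covered-surface work and report complete pathways for both.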